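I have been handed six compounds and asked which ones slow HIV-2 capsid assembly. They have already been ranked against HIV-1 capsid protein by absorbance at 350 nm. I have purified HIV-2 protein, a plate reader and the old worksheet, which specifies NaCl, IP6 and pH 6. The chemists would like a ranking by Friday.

I cannot measure inhibition unless my untreated wells assemble. With HIV-2, NaCl should leave them flat, even at 3 M with IP6. I need a different anion, so I'll use 1 M potassium glutamate, which works within minutes, and drop to about 0.7 M if the curves rise too quickly to compare. I'll also choose pH 7.0 for cones and tubes, since the worksheet's acidity, good for HIV-1 cones, would produce mostly spheres. Reports from other labs conflict, so I'll first try both salts without compounds and check the particles by electron microscopy.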